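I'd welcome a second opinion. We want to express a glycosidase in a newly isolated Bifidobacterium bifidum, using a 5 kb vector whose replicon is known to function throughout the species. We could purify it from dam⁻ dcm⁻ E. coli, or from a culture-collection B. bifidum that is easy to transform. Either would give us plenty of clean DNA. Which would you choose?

An unsuitable replicon is the first thing people suspect, but yours works in this species.

The second option relies on relatedness to make DNA look familiar. Yet cells recognise their own DNA by particular chemical patterns, which relatives need not share. An unfamiliar pattern can fail as a disguise and probably also provoke enzymes that cut modified DNA.

The collection strain could therefore leave your isolate's restriction sites bare while methylating others to your disadvantage. You would spend extra days on a passage that might reduce your colony count.

Choose the E. coli. Same-species methylation isn't reliably better than nothing, and it can be worse, although the evidence covers few strains. Confirm the construct in a normal cloning host, transfer it to the dam⁻ dcm⁻ strain, and use 0.5–1.5 µg of that preparation per 100 µL of cells. Reserve bifidobacterial donors for when you have one derived from your isolate or one with verified matching methylation.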